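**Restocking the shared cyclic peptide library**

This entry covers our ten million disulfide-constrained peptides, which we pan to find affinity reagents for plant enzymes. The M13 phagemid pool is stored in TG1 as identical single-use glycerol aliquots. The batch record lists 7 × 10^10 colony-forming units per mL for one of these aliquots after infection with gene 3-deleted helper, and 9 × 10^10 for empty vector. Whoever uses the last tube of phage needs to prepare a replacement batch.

1. Keep using superinfection, because the library itself yields normally. Electroporation into F-negative, helper-carrying cells is for pools whose titers fall by logs, possibly because harmful variants reinfect producers.
2. Grow a whole aliquot to mid-log phase at 37°C, which preserves diversity and allows pili to form.
3. Infect with helper and grow overnight with both antibiotics, because production requires both genomes.
4. Titer the cleared supernatant on TG1 and compare it with the record, so that users know the new batch is adequate.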